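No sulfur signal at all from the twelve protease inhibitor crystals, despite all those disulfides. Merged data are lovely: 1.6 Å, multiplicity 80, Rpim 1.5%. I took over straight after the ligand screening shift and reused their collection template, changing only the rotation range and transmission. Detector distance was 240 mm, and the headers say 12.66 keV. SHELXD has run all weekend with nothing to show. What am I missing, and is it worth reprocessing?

You collected at the wrong energy for sulfur. The screening template left you at 12.66 keV (0.98 Å), where sulfur's f″ is only about 0.24 electrons, against 0.72 at 7 keV. Bijvoet differences will be well under 1%, so stop SHELXD. Reprocessing is unlikely to rescue it, beyond a quick check that Friedel mates were kept separate.

Your 1.6 Å data may still solve the structure:

- Try molecular replacement with a homologue or trimmed AlphaFold model first. An anomalous difference map from those phases may even show the disulfides.
- Without a usable model, try ARCIMBOLDO, especially if the inhibitor has helices.

Otherwise, recollect at 6 to 7 keV. Bring the detector in from 240 mm as far as it allows, because the longer wavelength costs resolution at the edge. Collect several low dose 360° sweeps per crystal in different orientations, with minimal liquid in the loop, and check the first image header before continuing. In SHELXD, try cutoffs from 2 to 3 Å, using DSUL to split disulfide peaks at the lower resolutions. Keep the present data for phase extension and refinement.

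If you can't get that energy, soak a crystal for 30 to 60 seconds in cryoprotectant containing 0.5 M sodium iodide and collect on a copper home source.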